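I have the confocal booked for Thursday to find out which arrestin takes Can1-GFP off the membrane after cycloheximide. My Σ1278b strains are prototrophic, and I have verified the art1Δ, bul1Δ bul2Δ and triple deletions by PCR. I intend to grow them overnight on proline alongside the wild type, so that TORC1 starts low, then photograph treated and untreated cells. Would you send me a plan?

Switch your overnight cultures to 10 mM ammonium sulfate at pH 6.1. On proline, expect even the triple mutant to internalise Can1 after cycloheximide, leaving you unable to assign an adaptor. The drug still raises TORC1 activity on ammonium.

Keep arginine, lysine and histidine out, since their transport may bring Art1 into play. After three hours in 50 µg/mL cycloheximide, surface-to-internal fluorescence should drop in wild type and art1Δ but barely move without Bul1/2.

Should you need proline, make ammonium the stimulus, and delete YPT6 so internalised Can1 stays inside.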